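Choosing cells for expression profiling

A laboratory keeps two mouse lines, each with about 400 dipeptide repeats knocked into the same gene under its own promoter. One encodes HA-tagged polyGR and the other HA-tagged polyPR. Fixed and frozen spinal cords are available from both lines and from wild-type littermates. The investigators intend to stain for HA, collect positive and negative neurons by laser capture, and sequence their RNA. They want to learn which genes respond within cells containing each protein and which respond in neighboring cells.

This design requires unstained neurons to lack the protein, and for long, endogenously expressed polyPR that assumption is unsafe. Expect clear cytoplasmic polyGR but polyPR sections that resemble wild type, despite the nuclear staining familiar from short, overexpressed polyPR. An anti-PR antibody may fail as well, because both stains need enough accessible epitope in fixed tissue. Expressing neurons would then be collected as negative neighbors. Establish expression before capturing anything.

1. Measure transcripts by quantitative RT-PCR, with one primer spanning an upstream exon junction and the other in the shared tag. This avoids the repeat and excludes the wild-type allele. Subtract housekeeping Ct from target Ct to obtain ΔCt, subtract the polyGR line's mean ΔCt to obtain ΔΔCt, and calculate 2^(−ΔΔCt).

2. Homogenize unfixed cord in RIPA buffer containing 2% SDS. Sonicate, centrifuge at 13,000g for 20 minutes at room temperature, and retain the supernatant.

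3. Test this denatured extract with a sensitive sandwich immunoassay for each repeat, such as electrochemiluminescence. Wild type defines background, and the other line checks specificity. Comparing abundance across antibody pairs requires calibration.

4. Pilot both stains, with polyGR tissue as the HA control and, ideally, tissue containing known polyPR aggregates as the anti-PR control.

5. Classify cells only where signal exceeds wild-type background. Otherwise, present the blank images alongside the RNA and immunoassay data.

If only the extract shows protein, report polyPR as expressed with unknown localization. Capture neurons by anatomical identity and compare genotypes, accepting that this cannot separate direct responses from neighbor effects. The polyGR pattern suggests which cells express polyPR but does not prove it. Profiling remains worthwhile, since motor neurons can die without visible staining. If the extract is also negative, check assay sensitivity and repeat integrity.

The evidence for this behavior is narrow, which makes the pilot important. Either conformation or lower abundance could explain it, and no staining remedy is established.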